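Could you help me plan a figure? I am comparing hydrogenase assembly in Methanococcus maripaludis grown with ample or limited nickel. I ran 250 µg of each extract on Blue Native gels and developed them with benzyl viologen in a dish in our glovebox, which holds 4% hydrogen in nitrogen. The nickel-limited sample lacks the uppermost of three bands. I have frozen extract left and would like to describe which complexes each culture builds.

Restain under pure hydrogen before describing either set. Your glovebox provides about 30 µM dissolved H2, against roughly 800 µM under the pure gas. Hydrogen both feeds these enzymes and helps reactivate oxidized ones, and complexes differ in how much they need. Your missing form could be present but silent, and both lanes could conceal others.

1. Run duplicate chilled, anoxic gels with equal loads, including a deletion control if available.
2. In the glovebox, seal one in a gas-tight vessel with anoxic buffer and 1 mM benzyl viologen.
3. Flush with 100% H2 at a safely vented station and keep it under that gas. Photograph without opening until no further bands emerge.
4. Stain the other in glovebox gas with identical dye and timing.

Build your figure from the pure-hydrogen gel. If the upper band is still missing, slice both lanes for mass spectrometry and check that subunits actually shift before claiming disassembly. Evidence for this hydrogen effect is qualitative and comes from one enzyme, so your duplicate tests whether it applies here.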